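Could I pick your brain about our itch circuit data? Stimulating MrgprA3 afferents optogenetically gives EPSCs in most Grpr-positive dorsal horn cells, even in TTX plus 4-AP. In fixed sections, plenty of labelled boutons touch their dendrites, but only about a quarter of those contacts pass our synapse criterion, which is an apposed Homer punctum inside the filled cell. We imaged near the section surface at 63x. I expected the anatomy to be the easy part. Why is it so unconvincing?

I suspect your criterion is missing real synapses, because Homer staining is weak or barely detectable at many of those on Grpr cells, even when neighbouring puncta are bright. Responses in TTX plus 4-AP are good evidence for direct input, and imaging near the surface makes poor penetration unlikely.

These are the possibilities, in the order I'd consider them:

- Homer is missing synapses. If you have a Grpr Cre line, co-inject Cre-dependent PSD95-tagRFP and GFP viruses, with the afferents in a third colour, and score tagRFP puncta in dendrites expressing both. Extra PSD95 can alter synapses, so compare spine density with fill-only controls. For existing tissue, try staining PSD-95 or an AMPA receptor subunit such as GluA2. Both usually need retrieval, so start with 0.5 mg/ml pepsin in 0.2 M HCl for 5 to 10 minutes at 37°C. Pepsin can damage your cell and afferent labels, so secure them first with tyramide amplification.
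- Many contacts may be incidental. These afferents form glomerular boutons surrounded by several profiles, and confocal cannot separate touching from synapsing. A quarter of plenty could still give most cells an EPSC, so estimate synapses per cell too.
- The fill may be missing thin spines, leaving real puncta apparently outside the cell. Amplify it or use a membrane-targeted reporter, and score in 3D with roughly 70 nm pixels and 0.2 µm steps, checking channel alignment with beads.

The quickest test uses the stacks you already have. Hide the afferent channel and score Homer in about 100 well-filled spine heads, nearly all of which should bear a synapse. If many are blank while neighbouring puncta are bright, the marker is the problem. If they are positive and the failed contacts lie mostly on shafts, your quarter may be right. Puncta consistently just beyond the fill suggest a boundary or alignment error.

On the next run, stain Homer alongside the second marker so you can see how many rejected contacts are rescued. Rotate the puncta channel by 90 degrees to estimate chance overlap, and resist simply lowering the threshold.

If that leaves it unresolved, expansion microscopy or immuno-EM on a few dozen contacts is the fallback. Your evidence for a functional connection stands either way.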